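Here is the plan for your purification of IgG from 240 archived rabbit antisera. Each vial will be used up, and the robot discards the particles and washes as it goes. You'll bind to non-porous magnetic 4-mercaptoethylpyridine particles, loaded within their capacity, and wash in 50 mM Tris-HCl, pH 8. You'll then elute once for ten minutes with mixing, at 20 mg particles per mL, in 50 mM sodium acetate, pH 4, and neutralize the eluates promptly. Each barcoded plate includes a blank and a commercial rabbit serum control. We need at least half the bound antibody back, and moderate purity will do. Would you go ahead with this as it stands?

The plan requires IgG to bind, survive the acid and leave the particles in a single elution. Binding and washing near pH 8 suit this ligand, loading is within capacity, and some albumin carryover is acceptable. Rabbit IgG generally tolerates ten minutes at pH 4 with prompt neutralization, and non-porous particles remove any concern about pore diffusion.

Release is less secure. The ligand has a pKa near 4.8, so at pH 4 it becomes mostly protonated and repels positively charged IgG. This works well in columns, where fresh buffer continually imposes the pH and carries released protein away. A single batch elution only reaches an equilibrium. At 20 mg of particles per mL there are 50 mL of liquid per gram, so a residual partition coefficient of just 50 mL/g leaves half the antibody bound. Assuming, for illustration, a capacity of 100 mg/g, the suspension contains about 13 µM of binding sites. Even affinity weakened to a dissociation constant of several micromolar could then retain most of the IgG.

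Such residual binding is plausible, because closely packed ligands resist full protonation and offer multiple hydrophobic contacts. The pH can also rise. The buffer contains about 43 mM acetic acid and 7 mM acetate, and a guessed 5 mM proton demand from ligand and residual Tris would bring it to nearly 4.3. These estimates do not prove that recovery will be poor, but nothing stated establishes that it exceeds half.

The serum control would reveal a shortfall only after that plate's vials had been consumed and the particles, still carrying the missing antibody, discarded.

That is a credible risk of irreversible loss, so the archive should not be run yet. First run the exact robot method on commercial rabbit serum alone, comparing eluted IgG with bound IgG, measured as input minus unbound and wash fractions. Commit the archive only once recovery comfortably exceeds half, using a larger or repeated elution if needed.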